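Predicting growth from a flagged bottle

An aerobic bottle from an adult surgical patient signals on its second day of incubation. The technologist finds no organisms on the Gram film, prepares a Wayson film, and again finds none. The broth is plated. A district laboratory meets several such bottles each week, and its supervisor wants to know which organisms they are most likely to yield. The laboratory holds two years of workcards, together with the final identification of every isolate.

Organism groups differ so widely in their chance of escaping microscopy that the commonest isolates need not be the commonest misses. Staphylococci are nearly always seen. Wayson recovers most overlooked Gram-negative bacteria and about half of overlooked Gram-positive cocci, but few overlooked yeasts. Most bottles with two negative films grow nothing. When one does grow, expect a yeast about half the time, usually Candida albicans.

This estimate has a slender basis and may not suit children or other bottle systems. Check it as follows.

1. Retrieve the first Gram reading from each patient workcard, ignoring later amendments.
2. Within each group, keeping C. albicans apart, count isolates found by Gram (G), by Wayson alone (W), and by culture alone (M).
3. Compute the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and the group's share of total M. That share answers the supervisor's question.
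4. Verify that rescued, missed and no-growth cultures sum to all those initially read as empty.

Meanwhile, examine these subcultures for yeasts, because two negative films do not exclude candidemia.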